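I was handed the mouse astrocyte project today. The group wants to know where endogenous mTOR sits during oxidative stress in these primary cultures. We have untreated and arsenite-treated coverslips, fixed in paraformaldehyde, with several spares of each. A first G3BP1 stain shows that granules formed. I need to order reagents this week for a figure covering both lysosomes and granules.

Normally I would pair 7C10 with both markers, but that clone shows lysosomal mTOR and can leave granules looking empty. Knockdown would never expose the omission. I therefore need a granule-detecting antibody too, such as sc-1549-R. Since both are rabbit, I will use sister coverslips for each condition, putting 7C10 with LAMP1 and sc-1549-R with G3BP1. I will score enrichment over neighboring cytoplasm separately for each antibody. The evidence for this selectivity is qualitative and may not carry over to mouse astrocytes, so I will check both patterns here and confirm that mTOR knockdown removes them.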